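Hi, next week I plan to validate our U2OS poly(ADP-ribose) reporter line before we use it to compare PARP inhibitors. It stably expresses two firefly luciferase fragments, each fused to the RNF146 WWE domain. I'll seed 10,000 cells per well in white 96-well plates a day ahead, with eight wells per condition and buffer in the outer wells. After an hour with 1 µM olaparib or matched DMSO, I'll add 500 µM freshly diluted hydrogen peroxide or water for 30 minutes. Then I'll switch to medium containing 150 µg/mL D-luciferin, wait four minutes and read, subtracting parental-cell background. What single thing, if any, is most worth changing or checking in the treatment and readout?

We want light to report how much poly(ADP-ribose), or PAR, is bringing the two fragments together. Firefly luciferase can do that provided its substrates are comparably available in every well. We supply the luciferin, but in this live-cell readout the cells supply the ATP.

Now let's follow the treatment. Peroxide at 500 µM can strongly activate PARP1, which consumes NAD⁺ and can pull ATP down within tens of minutes. Peroxide also inhibits glycolysis directly and may impair the luciferase itself. Olaparib prevents the PARP-dependent part of that energy loss. We could therefore have more assembled reporter but less light per molecule with peroxide, and the reverse with olaparib. A working reporter might look flat or even inverted, and a response in the expected direction could still distort later inhibitor comparisons. We can't predict the size of this effect in these U2OS cells, and subtracting parental background won't reveal it, since those cells have no luciferase.

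Does anything else compete? PAR turns over within minutes, so the medium change could cost us signal, while removing olaparib could allow some synthesis to resume. But four minutes is short, breaks will persist, and bound inhibitor must first dissociate and leave the cells. Pyruvate in the medium could scavenge peroxide, though that would show up as weak induction. Fresh peroxide, matched DMSO, eight replicates and buffered edges cover the ordinary handling problems.

The main risk is that the treatment changes light output independently of reporter assembly, so we should add U2OS cells expressing intact firefly luciferase to the same plate and take them through all four conditions with identical timing. If their signal holds steady, we can keep the protocol. If it drops with peroxide or shifts with olaparib, we should reduce the peroxide dose or exposure until it is stable, and validate the reporter there.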